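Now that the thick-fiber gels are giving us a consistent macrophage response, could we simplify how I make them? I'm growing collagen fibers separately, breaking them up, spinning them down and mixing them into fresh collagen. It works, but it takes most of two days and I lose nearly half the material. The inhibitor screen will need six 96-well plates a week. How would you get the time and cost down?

I'd try growing the thick fibers directly in the wells with 8 kDa PEG. It crowds collagen into long, thick bundles and eliminates the fragmenting and spinning.

1. Neutralize acid-extracted rat tail collagen on ice at twice your final concentration. Mix 1:1 with 400 mg/mL PEG in PBS.

2. Dispense 50 µL per well into chilled plates by reverse pipetting. Six plates need about 35 mL including excess, and half-area plates roughly halve that.

3. Gel for one hour at 37 °C, then wash twice with PBS to remove the PEG.

4. The best dose may vary, so first pilot 150, 200 and 250 mg/mL final PEG. Compare with your current gels and a fine-fiber control (osmotically matched PEG 400), using reflectance and your macrophage readout. Bundling also stiffens gels, so confirm that the response and a known inhibitor's effect hold up. If you embed the cells, check viability too.

If PEG or washing proves troublesome, gel without it at 16 °C or 22 °C in a controlled block for one to two hours, then 37 °C for 30 to 60 minutes. Bundles will probably be smaller, and pepsin-treated collagen may set poorly when cool.

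If the response needs discrete fibers within a fine mesh, keep your method but make one large fiber batch weekly, after checking that it keeps at 4 °C. Use low-binding tubes and wide-bore tips, and try skipping the spin by mixing the fragmented suspension straight into more concentrated collagen.

Either way, reserve one collagen lot for the whole screen.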